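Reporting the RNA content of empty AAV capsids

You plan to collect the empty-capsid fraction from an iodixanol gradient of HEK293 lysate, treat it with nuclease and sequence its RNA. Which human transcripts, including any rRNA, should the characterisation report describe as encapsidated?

Reads come from any RNA that reaches the fraction and outlasts digestion, enclosed or otherwise. In reovirus purification from mouse cells, even capsid-free CsCl fractions yield host reads after benzonase, which is reason to check your AAV process. Purify equal numbers of cells making no capsids in exactly the same way, and sequence the corresponding iodixanol layer. Test for enrichment over this control, recognising that indiscriminately packaged RNA may show none. Report enriched transcripts as candidates, and withhold "encapsidated" from rRNA until you have shown it is inside.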